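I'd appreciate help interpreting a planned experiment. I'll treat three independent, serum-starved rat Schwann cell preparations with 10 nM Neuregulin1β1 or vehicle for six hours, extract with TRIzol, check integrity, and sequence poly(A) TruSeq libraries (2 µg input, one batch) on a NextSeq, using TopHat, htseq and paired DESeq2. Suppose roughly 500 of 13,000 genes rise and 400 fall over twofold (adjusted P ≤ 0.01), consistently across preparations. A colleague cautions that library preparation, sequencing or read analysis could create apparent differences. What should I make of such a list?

To create this list artificially, a step would have to treat neuregulin and vehicle samples differently in all three preparations. Starting from the cells, some RNA is left at the TRIzol interphase or lost on precipitation. Poly(A) selection then leaves behind non-polyadenylated transcripts and the 5′ portions of broken ones. Unequal degradation could therefore mimic regulation, but comparable integrity, ample input and one library batch make hundreds of consistent twofold errors implausible.

Amplification and sequencing favour some fragments, TopHat misses some reads, and htseq discards ambiguous ones. These losses depend mainly on sequence and annotation, so they largely cancel when each gene is compared with itself within a preparation.

Finally, DESeq2 scales the counts assuming no overall shift in the typical gene. A global rise in mRNA per cell would go unseen, but it would need to approach twofold to make unchanged genes appear halved. That is unlikely within six hours, and a fairly balanced 7% of genes changing puts little strain on normalisation.

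The list is best read as a real neuregulin response, with about 900 genes changing in relative mRNA abundance. At six hours it will include both direct and secondary responses, and it is a sound basis for pathway analysis and follow-up.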